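Dear Tomas,

When two things can raise a measurement, a difference in one is easily credited to the other.

Yeast geneticists often judge the brake on cell division by how much volume a newborn cell adds before committing to divide. But volume added depends on growth rate as well as waiting time. A slow grower with normal timing adds little, and seems to have lost its brake.

Brain waves recorded on a coarse grid look too fast, probably because averaging cancels local timing gradients. Intricate waves are inflated most, so one condition can overtake another merely by having finer structure. In both cases, an unrecorded trait decides the ranking.

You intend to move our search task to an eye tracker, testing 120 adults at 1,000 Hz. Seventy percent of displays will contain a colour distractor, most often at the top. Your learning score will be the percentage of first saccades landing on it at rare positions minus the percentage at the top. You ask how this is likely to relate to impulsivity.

This difference also has two inputs: how large a pull there is, and how much of it gets removed. Learning corresponds to the yeast's waiting time or the wave's true speed, and susceptibility to capture to growth rate or fine structure. Someone whose eyes rarely stray can hardly improve. If impulsive people's eyes stray more, I suspect that they will appear to learn better.

With response times, suppression scores do partly measure capture. With gaze you must check. Use the distractor-free displays to establish how often the eyes visit an ordinary nontarget, and subtract that from the rare-position rate to get capture. Plot suppression against it, taking the two from separate trials, and see whether the impulsivity correlation survives adjustment. Reliability in the manual task can also depend on a handful of participants, so plot your split halves and recompute reliability and correlations with the bivariate outliers left out.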